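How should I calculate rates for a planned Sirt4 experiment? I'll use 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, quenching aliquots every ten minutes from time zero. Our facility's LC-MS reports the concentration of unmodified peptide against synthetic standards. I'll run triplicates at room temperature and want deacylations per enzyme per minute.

Best answer: Whenever a reading becomes a reaction rate, ask whether another process adds to it, because that would make the enzyme look too fast. Your pairing invites the question. HMG peptide makes Sirt4 hydrolyse NAD⁺ without deacylation, so only about 40% of released nicotinamide represents product, compared with roughly all for acetyl peptide. Subtracting a no-peptide blank leaves that error in place.

For hydrolysis to inflate a rate, though, the detector must count nicotinamide or NAD⁺. Yours counts unmodified peptide, which NAD⁺ hydrolysis cannot produce.

The ordinary calculation is therefore right. Plot product concentration against time, fit the early linear portion for each replicate, and divide the slope in µM per minute by the enzyme concentration in µM. Report the mean and spread, with no coupling correction.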